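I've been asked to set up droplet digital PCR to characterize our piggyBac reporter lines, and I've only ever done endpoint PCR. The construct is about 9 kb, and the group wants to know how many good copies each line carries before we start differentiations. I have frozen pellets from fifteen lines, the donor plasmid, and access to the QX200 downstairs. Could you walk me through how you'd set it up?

I'd run duplex probe assays counting each end of the construct against a two-copy reference, then test whether the ends are linked. Copy number alone can't tell you whether a 9 kb insert is intact.

- Design 70 to 150 bp assays near the 5′ and 3′ ends of the cargo, avoiding sequences also in the host genome. Label one FAM and one HEX, and get the reference, such as RPP30 for human cells, in both colors. Add a backbone assay to detect leftover or randomly integrated plasmid.
- Extract DNA gently, with magnetic beads or salting out and no vortexing, and quantify by Qubit.
- For counting, digest with an enzyme that cuts outside all amplicons, to separate tandem copies. Use about 30 to 50 ng per 20 µL reaction, with ddPCR Supermix for Probes (no dUTP), 900 nM primers and 250 nM probes.
- Generate droplets, transfer them slowly, and heat seal. Run 95 °C for 10 minutes, 40 cycles of 94 °C for 30 seconds and 60 °C for 60 seconds, then 98 °C for 10 minutes, ramping at 2 °C per second.
- Pilot a 55 to 65 °C gradient first. Then run duplicates with parental DNA, water, and parental DNA spiked with highly diluted plasmid. Aim for over 10,000 droplets per well.

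Copies per cell are twice the target to reference ratio. Noninteger values suggest a mixed population or residual plasmid.

For intactness, duplex the two end assays on undigested DNA at around 10 ng. The software estimates linkage from double positive droplets in excess of chance. Shearing lowers this, so compare with a genomic assay pair about 9 kb apart in the same preparation.

Linkage won't reveal point mutations or silencing, so check reporter expression in your best lines, and use long read sequencing if you need proof of structure. Ask whoever runs the QX200 to watch your first droplet transfer, as that is where beginners lose most droplets.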